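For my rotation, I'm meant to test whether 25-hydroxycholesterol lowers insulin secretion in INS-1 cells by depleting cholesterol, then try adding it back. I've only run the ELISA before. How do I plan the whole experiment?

Start with a pilot to find a dose that lowers secretion without killing cells, then do the add-back. Seed about 250,000 cells per well in 24-well plates and, near 80% confluence, give 0, 0.5, 1, 2.5 and 5 µM 25-HC for 24 hours. Use lipoprotein-deficient serum, matched ethanol and triplicate wells, and check viability.

To measure secretion, wash and rest the cells for one to two hours in Krebs-Ringer HEPES buffer with 0.1% BSA and 2.8 mM glucose. Collect after an hour in fresh low glucose, then an hour at 16.7 mM. Spin the samples, and lyse the cells for insulin content and protein. Confirm that untreated cells respond at least twofold, and test ELISA dilutions first.

Then compare vehicle, 25-HC, cholesterol and both, on three separate days. Add cholesterol as a one-hour cyclodextrin-cholesterol pulse, starting around 20 µg/mL cholesterol, and wash before the rest period. Avoid mixing it with 25-HC, because in some cells this switches cholesterol synthesis genes back on, cancelling the block you meant to bypass. Include matched empty cyclodextrin with and without 25-HC pretreatment.

In parallel wells at the time of secretion, measure cholesterol with an Amplex Red kit, and Hmgcs1, Ldlr, Fdft1 and Dhcr7 by qPCR. Your hypothesis is supported if cholesterol and secretion fall and recover together, the transcripts stay low, and empty carrier doesn't rescue. If the transcripts recover too, the rescue could also reflect resumed synthesis or loss of 25-HC activity. Titrate the add-back if it fails, since excess cholesterol also impairs secretion.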